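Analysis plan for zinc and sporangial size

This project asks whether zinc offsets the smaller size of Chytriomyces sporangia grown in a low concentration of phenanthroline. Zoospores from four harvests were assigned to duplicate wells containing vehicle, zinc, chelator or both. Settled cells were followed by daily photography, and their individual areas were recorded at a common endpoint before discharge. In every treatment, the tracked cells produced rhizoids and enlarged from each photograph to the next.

The primary outcome will be sporangial area at the existing endpoint, with the compounds still present.

We considered whether a further period in plain medium was necessary. It is needed when a chelator halts development, because area then fails to distinguish dead spores from those that a metal has kept alive. In this experiment, cells continued to enlarge in every treatment. There is no arrested population whose survival could be concealed, and the endpoint answers the question about size.

We will fit a linear mixed model to log area, with zinc, chelator and their interaction as fixed effects. Harvest and well within harvest will be random effects, since cells sharing a well are not independent. The main contrast will compare both compounds with chelator alone, expressed as a ratio of geometric mean areas with a 95% confidence interval. The interaction will test whether zinc helps more under chelation than in vehicle. Both tests will receive Holm correction.

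Any benefit will be described as improved growth during exposure. We will not infer a molecular target, because zinc may simply bind the chelator.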